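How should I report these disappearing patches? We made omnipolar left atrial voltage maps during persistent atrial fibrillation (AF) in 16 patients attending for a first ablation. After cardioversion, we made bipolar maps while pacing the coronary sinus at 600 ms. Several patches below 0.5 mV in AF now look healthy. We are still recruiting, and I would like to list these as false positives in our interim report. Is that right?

Best answer: Call them indeterminate for now, because you changed rate as well as rhythm. Some tissue loses voltage only when driven quickly, so expect roughly nine in ten such patches to return with fast pacing.

In your remaining patients, map at both 600 and 250 ms before ablation, with 1:1 capture and the same catheter, settings and pacing site. An AF patch is fixed if it is below 0.5 mV at 600 ms, functional if low only at 250 ms, and unconfirmed if normal at both. Count fixed and functional patches as reproduced.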